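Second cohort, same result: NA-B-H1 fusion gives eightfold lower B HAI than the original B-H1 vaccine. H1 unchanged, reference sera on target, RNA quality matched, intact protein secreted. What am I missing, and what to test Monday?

My best bet is that B needs to be first in the chain. An upstream antigen can lower B HAI despite foldons and long linkers, possibly because B needs a free N-terminus to fold. NA may add strain, since it forms tetramers and HA forms trimers. Intact secretion doesn't establish correct folding.

On Monday, start cloning B-H1-NA, and transfect NA-B-H1, B-H1, and B-H1 plus separate NA. Run a native gel and ELISAs with conformation-sensitive B antibodies, normalized to H1.

- Broad loss of B binding or aggregation suggests misassembly, so move NA last or express it separately.
- Loss of only some epitopes suggests masking, so move NA last before trying longer linkers.
- Normal B binding per H1 but less protein suggests underdosing, although unchanged H1 titers make that less likely.

Even if everything looks normal, test position and immune competition by comparing those three groups and B-H1-NA in mice at equimolar doses, measuring responses to all three antigens. B-H1 plus separate NA is your safest fix, since NA may not assemble at the C-terminus.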